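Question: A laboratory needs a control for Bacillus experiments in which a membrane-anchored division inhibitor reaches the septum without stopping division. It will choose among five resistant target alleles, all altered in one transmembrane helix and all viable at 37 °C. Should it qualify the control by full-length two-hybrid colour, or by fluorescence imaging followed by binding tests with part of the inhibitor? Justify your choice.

Model answer: A control must possess the property for which it is chosen, and the first method certifies that property by proxy. A signal generated by two whole proteins can remain steady even though their productive encounter in the cell is lost. The cause is unknown, although overexpression or further contacts might play a role.

The required property here is septal recruitment. Substitutions in this target's helix can virtually abolish it with no visible effect on full-length two-hybrid colour. The first method could therefore approve a control with no inhibitor at its septa, and later comparisons would confuse absence with tolerance.

The laboratory should use the second method. Each allele belongs at the native locus, since remaining wild-type target could recruit the inhibitor and mask the defect. Fluorescent inhibitor should be scored as the fraction of independently marked rings that contain it, with fusion integrity and abundance checked. Binding should then be retested with the transmembrane segment sufficient for localization, alongside full-length inhibitor. An allele qualifies only if recruitment persists, and if all five lose it, none should be used.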